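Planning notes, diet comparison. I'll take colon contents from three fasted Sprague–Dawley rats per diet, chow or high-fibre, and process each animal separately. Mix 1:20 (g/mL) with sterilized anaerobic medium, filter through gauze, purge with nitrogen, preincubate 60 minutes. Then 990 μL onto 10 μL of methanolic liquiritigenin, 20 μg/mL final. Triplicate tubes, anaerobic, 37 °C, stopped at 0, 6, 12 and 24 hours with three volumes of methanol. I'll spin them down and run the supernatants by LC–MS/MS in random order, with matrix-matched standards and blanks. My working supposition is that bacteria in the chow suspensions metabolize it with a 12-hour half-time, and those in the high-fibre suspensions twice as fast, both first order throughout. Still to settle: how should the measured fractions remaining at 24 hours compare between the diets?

Twenty-four hours gives me two half-times for chow and four for high-fibre, so the true fractions would be a quarter and a sixteenth. What else differs between the suspensions that could distort the measurement?

The extracts could suppress ionization differently. But I'm dividing each 24-hour result by the same animal's time-zero result, so a constant recovery or response factor cancels, as does the fourfold quench dilution. It wouldn't cancel if fermentation changed the matrix over time. Still, erasing the difference would take a fourfold diet-specific drift. With dilute suspensions and even the lowest extract at about 0.3 μg/mL, I'd expect far less.

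Residual fibre could also bind liquiritigenin progressively and mimic metabolism. However, gauze removes the coarse material, and I'm extracting the whole tube in 75% methanol, which should release a reversibly bound flavanone. Any leftover bias should be small.

So I expect about 25% remaining with chow and 6.25% with high-fibre, a fourfold difference from a twofold difference in rate. That corresponds to 5 and 1.25 μg/mL in the incubations, or 1.25 and about 0.31 μg/mL in the quenched supernatants.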